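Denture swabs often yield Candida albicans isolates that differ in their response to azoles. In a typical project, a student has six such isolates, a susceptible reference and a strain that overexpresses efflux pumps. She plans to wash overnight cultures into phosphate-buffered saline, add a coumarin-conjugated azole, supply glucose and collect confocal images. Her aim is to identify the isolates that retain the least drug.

These cells would meet the probe in a buffer that cannot support growth. Although rhodamine 6G loads under such conditions, coumarin azoles can leave even the reference unstained, and glucose does not help. Instead, subculture 1:50 in YPAD for two hours at 30 °C, then add 1 µM probe for two more before washing. Longer exposure can inflate uptake, since the drug probably permeabilizes membranes. Both the growth requirement and the damage are inferred, so verify that the reference stains, and use a time course to finish before its signal climbs steeply.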